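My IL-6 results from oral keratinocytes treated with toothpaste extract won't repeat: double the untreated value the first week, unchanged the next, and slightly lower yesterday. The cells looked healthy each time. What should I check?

My best bet is that the extract has little real effect at this dose, and you're seeing variation between runs. Compare the raw pg/mL in your untreated wells first. If they sit near the bottom standard, twofold can be noise, so use less medium or collect for longer.

If they're comfortably measurable, check these in order:

- Cell state can shift baseline IL-6 severalfold. Fix the donor, passage, seeding density and time since feeding, and omit hydrocortisone from the day before dosing because it suppresses cytokines.
- The extract may vary. Make it fresh from one tube, with fixed weight per volume, mixing time and centrifugation, then check its pH.
- You may be near the toxic threshold, especially if the paste contains SLS. Cells can look healthy while secreting less, so run resazurin on the same wells.

Next time, test three independently made extracts at four twofold dilutions on one batch of cells, with a vehicle control and IL-1 beta at 1 to 10 ng/mL for 24 hours. Disagreement between extracts points to preparation. Also spike IL-6 standard into diluted extract, since detergent can interfere with the ELISA, and rerun any saved supernatants together to exclude plate differences.

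If the positive control works and the extract stays flat over three runs, report no effect at those doses.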